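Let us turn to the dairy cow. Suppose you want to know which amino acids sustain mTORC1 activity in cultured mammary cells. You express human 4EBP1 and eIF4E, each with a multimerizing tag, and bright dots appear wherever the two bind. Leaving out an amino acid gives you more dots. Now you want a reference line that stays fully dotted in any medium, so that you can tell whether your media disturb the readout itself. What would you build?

Most of you would put alanines at T37, T46, S65 and T70. Yet in this kind of reporter, that mutant still gains dots when mTORC1 shuts down. You would watch your reference move and dismiss real nutrient signaling as an artifact.

Build it with alanine at every serine and threonine of 4EBP1. Other regulated sites are the likely explanation, and because they are unmapped, guessing at a fifth is unreliable. Alanines across the RAIP docking motif also give constitutive dots, though we know less about that version.

Could so many substitutions make the protein clump? Ask by keeping the four major sites and mutating only the rest. That construct should behave like wild type.

Findings vary among laboratories, and the evidence comes from human cell lines, so test your bovine cells. Start with 50 nM Torin1 or vehicle for about 12 hours, adjusting until wild type responds well. Among cells of similar brightness, count the fraction with more than ten dots. Your reference earns its place only if that fraction is equally high with and without drug.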